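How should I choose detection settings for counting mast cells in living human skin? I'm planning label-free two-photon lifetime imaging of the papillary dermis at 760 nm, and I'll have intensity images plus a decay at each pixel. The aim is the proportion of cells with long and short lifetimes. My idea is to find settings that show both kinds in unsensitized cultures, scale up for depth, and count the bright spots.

Run a pilot in living skin and see how close the dimmer group comes to your detection limit. Your cultures will point you to the wrong group. In those, resting long-lifetime cells are about 1.4 times brighter, whereas in dermis the short-lifetime cells are about 2.5 to 2.7 times brighter. Nobody knows why. Counting bright spots could therefore miss long-lifetime cells, though real losses haven't been established.

For the pilot, 40–50 mW, 6.8-second frames, 410–680 nm detection and 7×7 pixel binning are workable at dermal depth. Turn down to 3–5 mW for cultures or sections, as dermal power can burn a section.

Look around capillary loops, 80–120 µm down, for granular cells roughly 10 µm across. Inspect holes in the collagen second-harmonic signal even when their contents are faint. Fit two exponentials and sort by amplitude-weighted mean lifetime, beginning with under 800 ps and over 1,000 ps and checking those limits against your histogram.

Now plot each group's binned photon counts at the same depth and power. Finding that all your cells exceed the threshold tells you nothing, since that is how they were selected. Look at whether the dim group's lower tail runs into the threshold or background.

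If it does, hold power at a safe level and try a lower threshold, more binning or longer exposure, the last with its own safety check. These aren't proven to bring back real mast cells. Vet each addition for size, shape, granularity and lifetime, because elastin (near 1,600 ps), dendritic cells and dim macrophages could also swell the long-lifetime share.

Call the results lifetime groups of presumed mast cells, as neither identity nor activation is confirmed in living skin. The brightness order is known for type II–III forearm, so let the pilot determine it for darker skin or a different instrument.

If your faintest cells have plenty of margin, change nothing. If they don't, tune for the dim group, and say that the proportions depend on settings if they move.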